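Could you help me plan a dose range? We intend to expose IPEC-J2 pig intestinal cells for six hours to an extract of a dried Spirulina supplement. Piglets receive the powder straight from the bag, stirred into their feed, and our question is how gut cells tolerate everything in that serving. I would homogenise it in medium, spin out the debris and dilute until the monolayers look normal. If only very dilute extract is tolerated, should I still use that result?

Yes, your preparation suits your question.

The time to reconsider it is when you need high doses to study what is inside the algal cells. In IPEC-J2 cultures exposed for up to eight hours, washing dried Spirulina before breaking it open raises the tolerated dose by roughly one to three orders of magnitude. Your piglets, however, eat the powder straight from the bag. Whatever a wash would remove is part of their serving, so it belongs in your extract.

1. Suspend 1 g of powder in isotonic culture medium to a volume of 10 mL, giving a 10% w/v stock.
2. Homogenise with beads at 4°C, and look under the microscope to make sure the cells have broken.
3. Spin at 200 × g for 10 minutes. Divide the supernatant into single-use portions and keep them at −70°C.
4. Prepare doses of 1%, 0.1%, 0.01%, 0.001% and 0.0001%, all calculated from the starting weight of powder.
5. Apply these to replicate wells on one plate, with other wells receiving medium alone.
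6. After the full six hours, score rounding and detachment against the medium wells.
7. Test closer dilutions between the highest harmless dose and the lowest damaging one to locate the limit.
8. For later experiments that need healthy monolayers, use about half that limit and inspect the cells as you normally would.

A low limit is a valid answer here. Describe it as the six-hour limit for an extract of this lot of the complete supplement in cultured cells, which is a different quantity from a safe feeding rate. Go ahead and homogenise the powder as supplied.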